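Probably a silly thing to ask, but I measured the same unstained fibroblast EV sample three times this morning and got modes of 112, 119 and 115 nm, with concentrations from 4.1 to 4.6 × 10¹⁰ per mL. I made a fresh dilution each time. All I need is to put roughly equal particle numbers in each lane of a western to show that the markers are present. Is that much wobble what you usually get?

Yes, that's normal, and good repeatability for fresh dilutions. Your modes are within about 3% of their average and your concentrations within about 6% of the midpoint, while 10% variation in concentration is routine for particle tracking. A western won't show a difference that small.

Use the average, roughly 4.35 × 10¹⁰ per mL. About 23 µL then gives 1 × 10⁹ particles, a reasonable starting load per lane. If you're probing for CD9, CD63 or CD81, check the antibody datasheet, since many need non-reducing sample buffer.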